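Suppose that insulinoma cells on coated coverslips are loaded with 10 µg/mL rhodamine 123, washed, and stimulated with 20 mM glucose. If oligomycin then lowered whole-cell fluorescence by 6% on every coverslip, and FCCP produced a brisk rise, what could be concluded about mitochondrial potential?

Potential is inferred here through an intermediate that is also exposed to the treatment. Any change in such an intermediate gets credited to the process under study. Bile salts, for example, can soften agar, probably letting bacteria spread farther without swimming any better.

The intermediate here is the quenched, supposedly constant glow of mitochondria. It dominates the total, so slight fading would be scored as substantial hyperpolarization.

Oligomycin can produce this fading, and neither repetition nor a normal FCCP response excludes it. The step must stay uninterpreted until it is recorded with nuclei resolved. Choose nuclear regions that remain free of mitochondria in every frame, subtract background, and divide by baseline. Follow mitochondria separately in high-pass filtered images. If they dim while nuclei stay flat, the 6% is no evidence of hyperpolarization.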